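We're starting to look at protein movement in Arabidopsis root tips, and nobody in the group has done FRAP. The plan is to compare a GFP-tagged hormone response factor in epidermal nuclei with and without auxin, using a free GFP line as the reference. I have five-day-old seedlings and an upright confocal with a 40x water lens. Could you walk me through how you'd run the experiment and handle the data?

I'd bleach a small spot in each nucleus and compare recovery half-times and mobile fractions. Practise on free GFP first. It should recover within about a second, so it tests your imaging speed.

- Transfer seedlings to 1 µM IAA or solvent-matched plates for 30 to 60 minutes. Mount in matching liquid medium with tape spacers, and finish each slide within 20 minutes.
- Stick to one root zone. Use low 488 nm power, a pinhole of about 2 Airy units and a tight crop giving 30 to 50 ms frames.
- Record 20 frames, bleach a 1.5 to 2 µm circle at full power for under 100 ms, then follow for 30 to 60 seconds or until it plateaus.
- Aim for three nuclei from each of five roots per line and treatment, on three days.

In Fiji, correct drift from root growth, subtract background, divide spot by whole-nucleus intensity and scale to the pre-bleach mean. Fit each curve with one exponential, adding a second only if the residuals demand it. Average by root before comparing.

Slowing of the factor without a change in free GFP suggests more binding or larger complexes. If recovery is too fast to capture, bleach half the nucleus. Check first that your signal survives treatment, because auxin degrades Aux/IAA proteins within minutes.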